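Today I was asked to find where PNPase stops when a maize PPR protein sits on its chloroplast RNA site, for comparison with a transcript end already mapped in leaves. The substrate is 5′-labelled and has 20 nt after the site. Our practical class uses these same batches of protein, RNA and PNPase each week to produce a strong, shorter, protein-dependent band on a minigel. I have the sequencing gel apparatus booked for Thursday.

Is there any reason to change the substrate? A tail causes trouble when PNPase engages on it and degrades through a short bound site, leaving nothing to see. With an untested protein, I would therefore start with an RNA ending 0–1 nt after the site and score full-length survival.

But the class already gets a protein-dependent shorter band from these very reagents. This protein is a proven barrier on this tailed RNA, and I need the tail to see where trimming stops. I will use the substrate as it is.

I will follow the class conditions and include untreated RNA, protein alone, PNPase with BSA, and PNPase with protein. Experience with tails differs among labs, and these routine lanes will confirm the stall in my own hands. On Thursday I will size the product against a single-nucleotide ladder, allowing for differences in end chemistry, and compare its end with the one from leaves.

A match would be consistent with the protein defining that end, although it would not establish a stabilizing role in the plant.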